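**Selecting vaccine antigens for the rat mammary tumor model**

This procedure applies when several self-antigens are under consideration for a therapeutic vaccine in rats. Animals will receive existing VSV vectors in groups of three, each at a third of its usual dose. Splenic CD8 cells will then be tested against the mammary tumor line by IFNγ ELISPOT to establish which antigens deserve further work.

1. Settle the harvest date with a pilot. In C57BL/6 mice, the response to liver tumor cells raised by VSV-IFNβ encoding Lcn2 develops over weeks, and at a pooled dose it can be undetectable on day 10 but present on day 30. Rats may differ, but a similar lag would cost you useful antigens.

2. Give one candidate alone at its pooled dose, and give controls a matched irrelevant vector. Using the full dose could make an early harvest look safer than it is.

3. Assign animals beforehand to days 10 and 30 after the last dose. Log deaths, since sampling only survivors can exaggerate responses.

4. Measure peptide and tumor-cell responses on both dates, subtracting unstimulated wells. Peptides show specificity, while tumor cells show recognition of the intended target.

5. Accept day 10 for that candidate only if its tumor-cell response is already clearly above the control, because an early blank may yet turn positive.

6. Otherwise, read the screen around day 30, and rerun each negative alone at full dose before removing it.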